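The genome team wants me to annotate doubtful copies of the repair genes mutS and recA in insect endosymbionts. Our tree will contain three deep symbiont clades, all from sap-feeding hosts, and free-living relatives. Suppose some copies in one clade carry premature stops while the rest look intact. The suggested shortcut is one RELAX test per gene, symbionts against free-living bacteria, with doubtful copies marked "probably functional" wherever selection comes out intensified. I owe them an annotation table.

The premature stops sit in just one clade, so these symbionts may not share a selective history. RELAX would still give them a single K. Intensification elsewhere could push that value above 1 while this clade is significantly relaxed, and I would end up defending decaying copies with their relatives' signal. Whatever biology might set the clades apart, the annotation would be just as wrong.

I'll fix the three clades before looking at any output. For each gene, each clade gets its own run against the same free-living branches, with the remaining symbionts outside both sets. After correcting across genes and clades, I'll compare these estimates with the all-symbiont K. Agreement in direction lets that summary stand, while significant opposing shifts mean replacing it with separate entries.

I also need stops and frameshifts mapped onto the tree. An intact, expressed gene can be relaxed, and a loss in a single species can leave no significant signal. I'll base each annotation on the copy's own reading frame and cite its clade's K as supporting evidence.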